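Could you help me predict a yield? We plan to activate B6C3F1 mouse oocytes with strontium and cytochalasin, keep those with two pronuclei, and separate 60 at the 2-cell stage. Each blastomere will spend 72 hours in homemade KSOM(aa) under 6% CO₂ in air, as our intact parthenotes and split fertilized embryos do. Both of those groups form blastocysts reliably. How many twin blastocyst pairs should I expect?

Haploidy is the usual worry with parthenotes, but selecting for two pronuclei takes care of that.

What I notice is that your forecast rests on two groups that each receive only one of your two treatments. Conditions that suffice for either treatment can fall short when both are applied, and neither group has any way of showing it. Here the treatments are activation and splitting, so a borrowed blastocyst rate could promise far more pairs than you get.

You may get very few. Separated blastomeres of mouse parthenotes can largely fail in KSOM(aa) that supports both your reference groups, even though nearly all survive the split. The cause is unknown and the evidence comes from one laboratory, but your strain, homemade medium and atmosphere match the conditions concerned.

Use those 60 embryos as a pilot. Divide them, within activation batches, between SAGE 1-Step and another commercial single-step human IVF medium, such as G-TL. Record how many pairs give two, one or no blastocysts, and size the real experiment from a lower confidence bound on the fraction giving two.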